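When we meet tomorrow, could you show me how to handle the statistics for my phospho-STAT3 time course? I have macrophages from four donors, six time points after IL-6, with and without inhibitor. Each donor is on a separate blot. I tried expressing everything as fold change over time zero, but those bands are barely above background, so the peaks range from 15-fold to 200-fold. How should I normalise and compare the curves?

Yes, and the main fix is to stop dividing by time zero. Those bands are mostly noise, so your 15 to 200-fold spread probably says more about the denominator than the donors. Here's what I'd do instead:

1. Subtract local background and divide phospho-STAT3 by total STAT3 or a total protein stain, using unsaturated exposures.
2. Divide each value by the mean of all twelve lanes on that donor's blot. One shared factor removes blot scale while preserving the inhibitor effect.
3. Plot each donor's curves, with the means overlaid.
4. Calculate the area under each curve using the actual times, then run a paired t test on the log areas. Report the inhibitor-to-control ratio with its 95% confidence interval, with n equal to four.
5. If timing matters, use a two-way repeated measures ANOVA on log values, matched by donor for both factors, with the Geisser-Greenhouse correction. Leave out time zero, and use the interaction to ask whether the shape changes.

Avoid a Wilcoxon test, because four pairs cannot give a two-sided p below 0.125. Separate blots are fine provided each donor's two conditions share one, though you can't compare absolute signals between donors. Bring the original images and a spreadsheet with one row per lane, and we can work through it together.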